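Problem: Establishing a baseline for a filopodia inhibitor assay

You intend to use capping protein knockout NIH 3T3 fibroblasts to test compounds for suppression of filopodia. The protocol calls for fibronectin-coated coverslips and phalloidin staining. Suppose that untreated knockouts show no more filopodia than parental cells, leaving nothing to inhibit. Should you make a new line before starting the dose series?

Explanation: This appearance is expected on fibronectin, where NIH 3T3 cells without capping protein develop heavy stress fibers and more and bigger focal adhesions. They form filopodia readily on uncoated glass or poly-L-lysine. A replacement knockout line would face the same obstacle.

Action: Repeat the untreated comparison with both lines on bare glass and on fibronectin (one hour at 20 µg/mL). Keep serum and attachment time equal. Add washes and fixative softly so that the knockouts stay on the glass, then stain and count. Film some live cells too. Filopodia grow outward, while the similar-looking retraction fibers are left behind by a withdrawing edge.

Interpretation: A greater knockout excess on glass shows that fibronectin was concealing the phenotype, although it does not tell you how. If both surfaces are negative, try poly-L-lysine, because glass picks up matrix proteins.

Resolution: Keep the line while you make these checks. Run the dose series on the surface that clearly separates untreated knockouts from parental cells, with vehicle controls on that same surface.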